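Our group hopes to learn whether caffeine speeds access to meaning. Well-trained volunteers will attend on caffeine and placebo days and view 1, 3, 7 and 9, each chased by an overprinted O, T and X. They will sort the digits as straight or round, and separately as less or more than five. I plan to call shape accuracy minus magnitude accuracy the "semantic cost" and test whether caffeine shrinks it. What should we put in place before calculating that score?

First find out whether the score needs a semantic interpretation at all. Under that mask, people make more mistakes on 1 and 7. The shape task assigns both to one response and typically beats the magnitude task, which separates them. Defaulting to "straight" on unseen trials is the most plausible account, though it is incompletely tested and shape may simply take less information. If caffeine altered visibility or guessing, your score could move with no change in access to meaning. Using d′ does not get rid of the shape advantage.

Do the following for both caffeine and placebo.

1. Include a third task, present or absent, using the same digits and an equal number of blanks.
2. Sample about seven digit-to-mask onset intervals between 8 and 100 ms, reaching from chance to ceiling. Budget 100 trials per task per interval, or some three hours per volunteer per condition.
3. Compute hit and false-alarm rates for each volunteer and condition, keeping the digits separate.
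4. Fit those rates with accuracy = s + (1−s)g, where the probability of seeing is s = 1−exp(−(interval/α)^β). Assign one α to each digit for all three tasks, one to seeing absence on blanks, and a single β. Estimate one guessing rate per task, which gives g, the probability of guessing the response that is correct for that item.
5. Build the competing model by exchanging the digit α values for one per task. Keep the other parameters, refit, and calculate AICc for both.

Where the digit model comes in more than 10 lower, the gap does not require a difference in processing, although an extra task effect remains possible. You can then describe how fitted visibility and guessing compare between caffeine and placebo. Where it falls short of that margin, treat the gap as unexplained, since this does not establish a semantic cause.

Preregister the model comparison ahead of the caffeine contrast, and drop the name "semantic cost" from the raw difference.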